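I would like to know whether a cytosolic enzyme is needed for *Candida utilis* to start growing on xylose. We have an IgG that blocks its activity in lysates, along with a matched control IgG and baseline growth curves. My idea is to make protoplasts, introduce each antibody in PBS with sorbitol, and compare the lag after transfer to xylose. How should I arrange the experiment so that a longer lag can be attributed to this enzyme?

Drop the protoplast step, because wall regeneration creates a lag of its own that could bury your effect. The peptide reagent Xfect brings antibody into walled *C. utilis*, and even the much larger β-galactosidase gains no evident advantage from wall removal.

Replacing PBS is your most useful change. Take a YPD culture still below OD600 1 and wash it into 10 mM MES, pH 6.0, without salt, at around 4 × 10⁷ cells per mL. These conditions can more than double delivered enzyme activity, but check the benefit for your IgG against PBS.

Preincubate 4–5 µg of antibody with Xfect for half an hour at room temperature, and apply it for an hour. Rinse with PBS, rest the cells in YPD for 30 minutes at 30°C, and wash them into xylose medium. Run control IgG, antibody alone and Xfect alone in parallel, using independent cultures.

Before interpreting the lag, confirm inhibition in living cells, for example through buildup of the enzyme's substrate. Antibody trapped in endosomes could leave growth unchanged even if the enzyme is essential.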